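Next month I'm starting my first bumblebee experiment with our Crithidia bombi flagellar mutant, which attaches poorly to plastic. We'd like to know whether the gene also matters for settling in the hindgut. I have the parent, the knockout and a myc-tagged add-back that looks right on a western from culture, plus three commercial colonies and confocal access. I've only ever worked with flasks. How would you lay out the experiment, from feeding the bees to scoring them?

I'd compare parent, knockout, add-back and sham in workers from all three colonies, with attached parasites at day seven as the main readout. First run a pilot with about ten bees per line. Check that the parent still infects, since long culture can reduce infectivity, and stain guts for myc, because neither a western from culture nor transcript in the gut guarantees protein in a bee. Sample early and at day seven, using knockout cells from bees for background and cultured add-back cells as the positive, with identical settings.

Screen each colony for existing infection by microscopy and PCR, and feed irradiated pollen. Starve workers for three to four hours, then give each 10,000 log-phase cells in 10 µl of roughly 25% sucrose. Mix just before feeding, as concentrated sugar harms the cells, and keep only bees that finish the drop. House them individually at about 26 °C and 60% humidity with syrup and pollen. Handling under red light makes escapes much less likely.

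Aim for ten bees per line per colony at day seven, five each at days one and three, and a few shams and spares. The early samples separate failure to arrive from failure to stay. Spread this over three independently grown inocula, with every line and colony in each run, and record wing size.

Chill the bees, dissect out the hindgut, open it and rinse gently in a fixed volume of PBS. Count the rinse on a haemocytometer and measure tissue-bound parasites by qPCR against a cell standard curve. Fix a few extra guts per group in 4% paraformaldehyde and image the ileum and rectum with DAPI, phalloidin and anti-myc. The same fluorescent marker in all three lines helps greatly if you have time. Practise on spare bees first.

Score blind, and analyse prevalence and load separately, accounting for colony and run. A lower attached fraction, restored in the add-back, supports a settling defect. Failed rescue with no myc signal is inconclusive, since missing protein could be either the cause or the result of not settling. In that case, restore the intact locus with the same tag, and compare rescue and staining in bees, matching cells by shape. Compare growth and swimming in culture too, since a flagellar mutant may simply struggle to reach the wall.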